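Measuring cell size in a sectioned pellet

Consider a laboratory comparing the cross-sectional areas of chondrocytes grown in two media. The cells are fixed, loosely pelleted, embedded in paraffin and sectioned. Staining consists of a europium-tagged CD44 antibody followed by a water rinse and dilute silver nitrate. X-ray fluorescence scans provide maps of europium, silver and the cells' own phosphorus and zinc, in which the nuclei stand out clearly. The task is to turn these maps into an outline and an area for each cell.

Most workers would first locate nuclei in the phosphorus and zinc maps and grow each cell outward to the edge of its silver signal. For this preparation, that is the right approach.

Silver counterstaining calls for a different decision when a section has already received an iridium DNA intercalator. Those stains can deposit together as flakes, even with 10 µM silver nitrate, spoiling the nuclear image along with the outline. Here the nuclei are seen through elements native to the cell. No intercalator was applied, so mixed silver and iridium deposits cannot arise, and the standard procedure applies.

First, normalize the maps. Subtract each map's 0.5th percentile from every pixel, divide by the difference between its 99.5th and 0.5th percentiles, and restrict the result to the interval from zero to one. Retain the original values for any intensity measurements.

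Second, lightly smooth whichever native element map shows nuclei best, threshold it, and separate touching nuclei. Each resulting object serves as a seed.

Third, threshold the silver map to distinguish cells from background. Expand the seeds within this mask by watershed segmentation, using the membrane signal from CD44 to settle boundaries between neighbors.

Fourth, display the outlines over the original maps. Remove cells cut by the image edge, along with folds and debris, using identical rules for both media. Agreement between the silver edge and the CD44 rim is a useful sign that the threshold is sensible.

Finally, multiply the number of pixels in each cell by the area of one pixel. Summarize the areas within each independent culture, and compare the media using cultures as the replicates. Because a section seldom passes through the widest part of a cell, report the values as profile areas of cells with a visible nucleus.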